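A bead soaked in the growth factor Fgf8 builds an unusually strong gradient within an hour in tissue lacking heparan sulphate. Three hours later hardly any remains, probably partly because the source is depleted. A late image understates the early spread.

In yeast, silenced chromatin almost shuts out a newly induced polymerase. With continuous exposure it leaks, possibly as the enzyme exploits fleeting openings, and protection looks feeble. The mechanisms differ, but in each case waiting erases a strong initial effect.

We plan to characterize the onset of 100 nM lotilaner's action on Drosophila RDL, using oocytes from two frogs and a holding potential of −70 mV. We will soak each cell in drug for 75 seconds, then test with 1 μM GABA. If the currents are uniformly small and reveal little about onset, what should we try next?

Once again, the process gets a head start on the observer.

| Part | Bead | Yeast | Oocyte |
|---|---|---|---|
| Trigger | Implantation | Induction | Drug arrival |
| Delay | Hours | Generations | The soak |
| False inference | Little spread | Little protection | Only ever inhibits |

The table points to an earlier measurement, but cannot predict its result. Lotilaner, meeting unexposed receptors together with low GABA, actually boosts the first peak to about 130% of control. Inhibition, to about 70%, follows on later pulses. This is known only for this receptor and pair of concentrations.

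Next, therefore, take new cells and omit the soak. After five 30-second GABA pulses at one-minute intervals, deliver drug and GABA together for up to five more. Normalize every peak and end current to the final control pulse, keeping the pulses apart. Include separate fipronil cells, in which even the first response should shrink.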